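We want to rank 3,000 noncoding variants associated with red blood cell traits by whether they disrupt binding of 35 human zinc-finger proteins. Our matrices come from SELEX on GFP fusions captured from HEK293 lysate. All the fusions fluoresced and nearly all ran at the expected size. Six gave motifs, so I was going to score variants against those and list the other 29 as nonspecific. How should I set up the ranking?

The usual move is to drop well-expressed proteins that gave no motif, but that probably discards real binders and hides the variants affecting them. Good fluorescence, correct bands and a human host do not establish that a preparation can select DNA. Before ranking, repeat SELEX with protein made in wheat germ extract. It works for roughly half of human C2H2 arrays, against about a sixth for lysate and a tenth for E. coli-based translation. Those figures are rough, so include your six positives as controls. Score variants against all reproducible motifs, and label the remaining proteins unresolved.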